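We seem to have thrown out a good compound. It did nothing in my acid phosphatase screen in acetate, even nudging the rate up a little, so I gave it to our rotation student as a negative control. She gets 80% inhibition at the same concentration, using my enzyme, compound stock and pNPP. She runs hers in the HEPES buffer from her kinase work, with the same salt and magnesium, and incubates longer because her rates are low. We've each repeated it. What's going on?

My best bet is pH. A compound can stimulate an acid phosphatase at its acidic optimum yet inhibit it at mildly alkaline pH, so both results can be right. Your acetate is presumably near 5 and her HEPES near 7.5, which would also explain her low rates. Over that range the compound or the residues it binds can change protonation, though the cause of such reversals is unsettled. The enzyme's Km can shift too, changing how well the same pNPP concentration competes, so measure it at each pH. Check your slight activation against a compound-only blank. If it holds, it suggests the compound interacts with the enzyme in acetate too.

The next suspect is something else in her kinase buffer, particularly DTT. Some compounds redox cycle with it and make peroxide, which damages phosphatases with a catalytic cysteine or an iron centre. Ask for the full recipe. If omitting DTT or adding about 100 U/mL catalase removes the inhibition, it's an artefact.

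Her longer incubation could also reveal slow inhibition, or give the compound time to destabilise an enzyme already unhappy at neutral pH. In that case, inhibition will grow with preincubation time.

You can separate these on one plate. Run your acetate, her complete buffer and her buffer without any extra additives, each with and without compound, after 0 and 30 minutes of preincubation. Include MES at pH 5.5 and 6.5, plus Tris at her pH to exclude a HEPES effect, and take several time points, stopping everything with enough NaOH to reach the same final pH. Give each condition its own vehicle control and no-enzyme blank, because background matters much more at her low rates. A steady increase in inhibition with pH supports the first explanation, while a jump only in her complete buffer points to an additive.

If it is pH, get dose-response curves at both ends with fresh compound and 0.01% Triton X-100 to check for aggregation. Whether it's a good compound then depends on where your enzyme works, since inhibition only at pH 7.5 is little use against a lysosomal target. Unless only acidic pH matters to you, rescreen your other rejects at pH 7.5 to 8 too, starting with any that raised the rate. They may not behave like this one, but acetate alone can't rule them out. Put this compound back on the list for now, and give her vehicle as the negative control.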